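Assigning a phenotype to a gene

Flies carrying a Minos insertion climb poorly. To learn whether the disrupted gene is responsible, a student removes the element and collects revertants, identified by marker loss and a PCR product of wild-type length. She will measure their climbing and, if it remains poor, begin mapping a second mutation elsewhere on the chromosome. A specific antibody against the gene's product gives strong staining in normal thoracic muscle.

A reversion test is interpretable only if the protein has returned. An excision chromosome can give the expected band and retain every exon, yet make no detectable protein because of a lesion that PCR sizing misses. Poor climbing would then prompt needless mapping. Stain every excision line first, alongside wild-type and null muscle, and use normally staining lines for the test. Check deficient lines for complementation against a deficiency, then sequence their whole locus, including introns, against the parent. Such cases are documented by only one allele, so let staining establish whether yours are affected.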